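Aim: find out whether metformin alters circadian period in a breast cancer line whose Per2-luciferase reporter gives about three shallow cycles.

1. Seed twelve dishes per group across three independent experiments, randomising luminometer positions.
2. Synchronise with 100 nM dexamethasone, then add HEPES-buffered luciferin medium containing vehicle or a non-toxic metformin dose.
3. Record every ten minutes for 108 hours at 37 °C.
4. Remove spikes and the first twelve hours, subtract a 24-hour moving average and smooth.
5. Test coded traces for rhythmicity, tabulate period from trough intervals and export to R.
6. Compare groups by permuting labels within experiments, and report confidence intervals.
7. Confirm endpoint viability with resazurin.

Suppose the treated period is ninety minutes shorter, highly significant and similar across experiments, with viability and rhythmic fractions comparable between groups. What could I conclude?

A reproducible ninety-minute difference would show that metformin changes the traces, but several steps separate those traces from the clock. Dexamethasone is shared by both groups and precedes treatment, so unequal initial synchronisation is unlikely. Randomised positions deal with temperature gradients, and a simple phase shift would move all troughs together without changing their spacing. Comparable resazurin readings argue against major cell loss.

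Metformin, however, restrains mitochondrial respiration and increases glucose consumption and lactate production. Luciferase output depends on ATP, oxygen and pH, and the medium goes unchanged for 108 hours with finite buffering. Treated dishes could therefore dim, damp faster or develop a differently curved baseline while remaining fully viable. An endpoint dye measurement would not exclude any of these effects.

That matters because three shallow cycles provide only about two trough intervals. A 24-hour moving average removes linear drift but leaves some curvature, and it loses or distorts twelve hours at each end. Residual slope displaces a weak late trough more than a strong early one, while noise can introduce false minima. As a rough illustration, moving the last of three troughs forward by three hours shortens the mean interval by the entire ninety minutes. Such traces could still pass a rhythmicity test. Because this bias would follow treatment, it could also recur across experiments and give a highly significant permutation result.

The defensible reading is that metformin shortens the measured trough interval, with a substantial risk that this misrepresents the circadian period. Would other landmarks on the same traces agree? A faster clock should bring them all closer together, whereas a changing waveform moves each differently. If successive peaks broaden, for example, rising crossings come progressively earlier and falling crossings later. With only three shallow cycles, one could indicate significant shortening and the other significant lengthening.

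Nothing in the plan would expose this. Coding and randomisation remove observer and position bias, while resazurin and the rhythmicity test say nothing about whether cycles keep their shape. The three experiments, the permutations and the confidence intervals all use trough intervals, so they inherit the same error.

Before claiming a direction, reanalyse hours 24 to 96 of every trace five ways, using a damped cosine fit, peaks, troughs, rising mean-crossings and falling mean-crossings. Test each separately with 10,000 within-experiment permutations and a Bonferroni correction, and report all five differences. Agreement in direction would support shortening, and an effect in troughs alone would be tentative. If significant effects oppose each other, no consistent period change has been established.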